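Sharp peaks in an NMR spectrum of fecal extract can persuade you that their integrals are sound. Yet a broad swell, probably from residual macromolecules, may lie underneath and differ between samples. It is added to every integral, so groups can appear to differ in a metabolite when only their backgrounds do.

Likewise, far-red fluorescence from a frozen leaf is easily assigned wholly to photosystem I, although photosystem II contributes at those wavelengths. Moving detection farther into the red doesn't escape the overlap, which has to be estimated by fitting. In neither case does choosing a window ensure that only one thing is measured in it.

Users booking our spectral imager should bear this in mind.

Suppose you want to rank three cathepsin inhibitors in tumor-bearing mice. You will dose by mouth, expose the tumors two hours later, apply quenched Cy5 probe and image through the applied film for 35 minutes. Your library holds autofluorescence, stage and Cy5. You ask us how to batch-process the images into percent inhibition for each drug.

Before automating anything, consider that substrate and product will share the detection window, where an unmodeled contributor is added to the answer. The intact probe's residual fluorescence varies with film depth, much as the NMR swell varies with the sample. It matters most where true signal is weakest, so your best inhibitor may look incomplete, and uneven pooling could reorder the drugs. A fecal extract can be filtered, but your film stays on, so fit the overlap as the leaf researchers do.

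Intact probe can be spectrally distinct from activated probe and should have its own library entry. Record each animal's autofluorescence first, from 630 to 850 nm in 10 nm steps. With the same settings, record probe on skin immediately after application, and on an uninhibited tumor at peak activation, about 30 minutes. Subtract the matching autofluorescence from each. We can't promise a shift for every probe, so verify that the two shapes differ more than replicates do. Then lock the library and calculate inhibition from the activated component only.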